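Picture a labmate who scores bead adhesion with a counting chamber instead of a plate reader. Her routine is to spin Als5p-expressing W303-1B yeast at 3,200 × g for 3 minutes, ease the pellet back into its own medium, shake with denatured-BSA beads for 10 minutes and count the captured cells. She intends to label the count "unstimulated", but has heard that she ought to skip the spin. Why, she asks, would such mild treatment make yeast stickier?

The increase is established, although its cause is unsettled. In these cells, that spin and gentle resuspension raise initial adhesion and aggregation about 1.7-fold, with no change of medium needed.

There are two candidate explanations. Activation by vortexing depends on the amyloid-forming sequence of Als5p, and shear during pelleting and resuspension may work similarly, gathering adhesins into patches that grip more strongly. Alternatively, packing cells into a pellet may leave lasting clumps, so that a bead picks up several cells at once.

Her label is wrong under either explanation. The extra cells are already on the beads before she counts anything, so changing the readout offers no protection. Omitting the spin deals with both possibilities.

She should add 50 mM MOPS at pH 5.5 to her selective medium with 2% galactose, grow to an OD of at least 1.0, and gently pipette 1 ml samples directly into assay tubes. She can then add one bead per ten cells, shake and count as before, and label those counts "unstimulated".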